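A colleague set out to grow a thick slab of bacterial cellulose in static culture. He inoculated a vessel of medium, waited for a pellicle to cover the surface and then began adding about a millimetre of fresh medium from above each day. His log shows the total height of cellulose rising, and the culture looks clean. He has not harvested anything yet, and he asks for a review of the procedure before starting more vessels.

Most people would begin with small feeds, as he did, trusting the pellicle to stay on top. As it gains weight, however, even these can submerge it, and a new sheet may form every few days. He should cut his material vertically. Bonded laminations are fine, but layers that slide apart mean he has no slab.

In the next vessels, he should anchor the first pellicle. That means securing woven stainless steel mesh rigidly and level, then filling with inoculated medium just to the mesh. The openings should be near 1 mm so that cellulose grows into them yet peels away with little loss. It merely rests on 0.2 mm mesh, while 2 mm mesh holds back more of the harvest.

Once the pellicle forms, he can feed 0.1 mL per square centimetre daily, leaving the mesh in place. Liquid gaps should prompt an attachment check before any reduction in feed.

Both aperture and feed are approximate values established for one strain in Hestrin-Schramm medium near 28 °C. Under other conditions, he should try values on either side and score attachment, separation and residue on the mesh.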